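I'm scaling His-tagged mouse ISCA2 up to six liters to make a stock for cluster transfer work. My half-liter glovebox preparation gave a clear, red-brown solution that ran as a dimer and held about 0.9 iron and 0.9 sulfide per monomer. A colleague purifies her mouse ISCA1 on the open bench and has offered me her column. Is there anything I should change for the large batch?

Your protein already comes out of the glovebox soluble and almost fully loaded, as expected for ISCA2. Scale up anaerobically with the same buffers.

The glovebox becomes a liability when a carrier precipitates there. That can happen to His-tagged mouse ISCA1, which can nevertheless keep a transferable [2Fe–2S] cluster in air. For such a protein, or an untested one, you would try both atmospheres and compare spectra before recovery. You have no such loss to fix, and moving to the bench would add the risk of oxygen changing the cluster while leaving it bound.

Lyse, run the nickel column and gel-filter as before. Results with these carriers are not uniform across labs, so confirm that the large batch reproduces your small batch's iron and sulfide content, and look for bands at 320 and 420 nm with shoulders near 460 and 550 nm. Freeze and thaw one aliquot before storing the rest. Then carry out your transfers anaerobically, adding DTT when the acceptor needs a [4Fe–4S] cluster.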